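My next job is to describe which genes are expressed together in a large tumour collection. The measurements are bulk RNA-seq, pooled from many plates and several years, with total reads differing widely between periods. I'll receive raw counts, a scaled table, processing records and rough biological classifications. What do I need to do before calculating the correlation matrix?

Above all, I must correct each gene using RUV-III with pseudo-replicates. Within each plate I'll average every biological group having at least two or three samples, then treat a group's averages as replicates across plates. The inputs are log counts and control genes reflecting unwanted variation but little biology. I'll remove factors so that library-size dependence drops and known biology stays.

Scaling can't do this, because many genes aren't proportional to library size. Such pooled cohorts gain false correlations and lose true ones, and a clean PCA is no assurance. Correction comes first.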